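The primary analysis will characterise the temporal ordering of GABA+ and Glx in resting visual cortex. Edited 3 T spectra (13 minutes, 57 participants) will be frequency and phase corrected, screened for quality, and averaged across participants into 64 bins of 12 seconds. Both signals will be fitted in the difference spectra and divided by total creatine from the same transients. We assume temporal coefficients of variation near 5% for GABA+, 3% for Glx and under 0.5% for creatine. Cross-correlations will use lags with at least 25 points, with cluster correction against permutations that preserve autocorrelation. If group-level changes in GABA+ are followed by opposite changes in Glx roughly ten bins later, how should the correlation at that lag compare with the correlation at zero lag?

Let's write each ratio's fractional fluctuation as the metabolite's fluctuation minus creatine's. Dividing by creatine cancels common gain changes, but anything peculiar to creatine enters both series. If it is autocorrelated, it can link them at nonzero lags too.

We can size that directly. The shared variance is at most 0.5 squared, against a product of standard deviations of about 5 times 3, so it adds less than roughly 0.02 to the correlation. That contribution is positive, largest at zero lag, and would normally fade with separation. We would need creatine variation near 2% to contribute even 0.2, and it would still have the wrong sign and no reason to peak ten bins away. The shared reference cannot plausibly produce our pattern.

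Next we ask what the numerators experience that creatine doesn't. They depend on editing efficiency, so frequency drift can move GABA+ and Glx in opposite directions without cancelling in the ratios. But that acts on both at once. A steady drift would give a broad negative correlation across lags, including zero, rather than a distinct delayed trough. It could shift our baseline, so a detrended comparison is worthwhile, but it is a poor explanation for a two-minute delay.

We therefore expect the correlation to be clearly more negative with GABA+ leading by about ten bins, or 120 seconds, than at zero lag. That lag retains 54 pairs, comfortably above our minimum. At zero lag we expect roughly the lagged correlation multiplied by GABA+'s own autocorrelation at ten bins, which means near zero if its fluctuations fade within two minutes, and weakly negative if they persist. A trough surviving the cluster correction would support that temporal ordering in the group average, without establishing causation.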